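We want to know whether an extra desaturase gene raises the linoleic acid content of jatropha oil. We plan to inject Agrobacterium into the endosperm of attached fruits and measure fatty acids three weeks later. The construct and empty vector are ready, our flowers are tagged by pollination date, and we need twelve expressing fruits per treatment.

These seeds must stay alive for three weeks after being wounded. A useful measurement requires a seed that survives, expresses the gene and then makes oil. It follows that:

Fruits to inject = fruits needed ÷ (survival fraction × fraction of survivors expressing).

Existing oil dilutes any change, which seems to favor the earliest possible injection. But if survival approaches zero, no number of fruits is enough. In castor, seeds injected 20–30 days after pollination nearly all abort within 20 days. The compromise there is about 40 days, when oil synthesis peaks, and half or more are still lost.

That timing rests on limited evidence, and jatropha needs its own comparison. Dissect spare fruits to find well-defined endosperm that is accumulating oil but not drying. Inject batches at that age and on either side of it. Follow them for all three weeks, because early counts understate losses. Choose the earliest age that leaves enough expressing survivors, enter its fractions in the formula, and inject the empty-vector controls at that age too.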